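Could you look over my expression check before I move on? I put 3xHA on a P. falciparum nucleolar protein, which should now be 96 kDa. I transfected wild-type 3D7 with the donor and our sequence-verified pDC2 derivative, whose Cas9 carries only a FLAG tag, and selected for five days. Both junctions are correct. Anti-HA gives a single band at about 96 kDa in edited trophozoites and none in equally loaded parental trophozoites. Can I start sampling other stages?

Your Cas9 carries only FLAG, so anti-HA will not detect it. Trouble arises when a vector encodes 3xHA-Cas9, which can persist and produce a 168 kDa band plus a presumed fragment near 95 kDa. That would call for a Cas9-expressing control, since the parent shows neither band.

Here, your protein is the sole source of HA, and the parental comparison supports its expression. Go ahead with synchronised rings, trophozoites and schizonts. Include matching parental samples, keep exposures unsaturated, and normalise the band to a loading measure suitable across stages.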